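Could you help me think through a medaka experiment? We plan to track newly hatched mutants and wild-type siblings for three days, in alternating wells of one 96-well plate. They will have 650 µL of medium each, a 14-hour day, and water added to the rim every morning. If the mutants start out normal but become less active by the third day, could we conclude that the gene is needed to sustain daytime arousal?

Most people would first ask about uneven lighting across the plate, but your alternating layout spreads that over both genotypes.

I am more interested in the morning additions, which imply that the animals' surroundings change between visits. Whenever water evaporates from a small volume, the solutes stay behind, and replacing it reverses hours of concentration in seconds. A loss of one fifth raises concentration by a quarter.

Both your genotypes would go through this cycle, along with the disturbance of pipetting. If the mutants cope less well, their decline would exaggerate any arousal defect, or suggest one that isn't there. You could conclude only that they fade sooner under this regimen. I don't know that medaka respond this way, so treat it as a suspicion.

Zebrafish offer a way to check. From day 4 to day 7 they tolerate sealed wells despite the apparent oxygen risk, and reportedly behave more robustly than in refilled plates, possibly because salinity stays steady. Pilot sealing on wild-type medaka, checking health and daytime activity to the end. Fill to the rim, dry the rims, press optical qPCR film around every well, and exclude wells with bubbles or leaks, since bubbles can confuse tracking. If the fish do well, run both genotypes in sealed and refilled plates. A deficit that persists under film cannot be blamed on refilling.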